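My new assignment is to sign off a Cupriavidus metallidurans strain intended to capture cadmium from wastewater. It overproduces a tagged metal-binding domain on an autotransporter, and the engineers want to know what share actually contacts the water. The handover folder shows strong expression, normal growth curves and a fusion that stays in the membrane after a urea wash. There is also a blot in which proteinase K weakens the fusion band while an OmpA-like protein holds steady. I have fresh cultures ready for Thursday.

I should judge the fusion against a soluble periplasmic protein in the same cells, and credit only the loss that clearly exceeds it. An awkward fusion can open the envelope to protease. OmpA can stay nearly whole while soluble contents drop by almost half, so even a halved fusion band might be entirely internal. The old blot therefore leaves exposure undetermined. Strong expression and urea resistance do not locate the cargo either.

First, I will divide each induced culture into mock and digested portions, starting with 100 µg/ml proteinase K for 30 minutes at 37 °C and stopping with PMSF.

Next, I will blot those samples for the fusion, the OmpA-like protein and SurA or a similar soluble marker. An empty-vector culture cannot stand in, because it lacks the fusion that might do the damage.

Then I will work out the fraction remaining, digested over mock, calling it F for the fusion and S for the marker. If replicates cannot separate them, I will write that exposure was not demonstrated. If F lies clearly below S, I can offer 1 − F/S as a rough share. That correction is unvalidated and assumes that internal fusion disappears as readily as the marker. Should S be low, I will withhold a number and try less inducer, or digestion on ice for 60 minutes.

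Afterward, I will do immunofluorescence without permeabilization, including displayed and periplasmic controls, and remember that a hidden tag could also give dark cells. I will check phase contrast too, since elongation can reveal stress despite normal growth.

Finally, this reasoning rests on thin evidence from E. coli, so I will verify that my marker and cargo are both digested in lysed cells. Resistant cargo would make me underestimate display. If the domain is shed, I will need to analyze the medium as well.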